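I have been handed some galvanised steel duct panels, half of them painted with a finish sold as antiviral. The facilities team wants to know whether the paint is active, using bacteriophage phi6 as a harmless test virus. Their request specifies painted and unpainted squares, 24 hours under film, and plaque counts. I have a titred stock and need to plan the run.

I should add at least three empty sterile plastic dishes, inoculated, covered, incubated and washed just like the panels. The zinc surface might suppress phi6 by itself, in which case even effective paint could show no advantage. I don't know that it will, since each virus and metal needs its own check.

I'll also wash unpainted squares immediately. With counts expressed as mean log₁₀ per cm², that baseline minus plastic estimates spontaneous loss, and plastic minus unpainted isolates the metal. Unpainted minus painted is the requested answer, and it suffices if unpainted stays near plastic and comfortably countable. Plastic minus painted goes in as a nonstandard figure for paint and metal together.

I'll reserve 2.5 cm squares in case the zinc is active. Those, and more plastic, will get 75 µL left open in the safety cabinet until dry, about three hours, before recovery. The paint gets credit only if bare metal then resembles plastic. I'll write "reduced recovery", because paint might also trap phage.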